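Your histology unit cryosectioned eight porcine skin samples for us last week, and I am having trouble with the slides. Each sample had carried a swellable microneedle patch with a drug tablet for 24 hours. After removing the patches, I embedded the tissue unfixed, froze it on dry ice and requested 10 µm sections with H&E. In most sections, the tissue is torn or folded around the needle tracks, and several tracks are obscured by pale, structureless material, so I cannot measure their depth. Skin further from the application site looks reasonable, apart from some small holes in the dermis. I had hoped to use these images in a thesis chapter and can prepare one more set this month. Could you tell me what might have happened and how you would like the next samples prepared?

The most likely cause is swollen hydrogel left in the tracks, possibly with dissolved tablet excipients. It would look pale and structureless, and because it freezes and cuts differently from skin, it drags and tears the surrounding tissue. That tissue will also be waterlogged and fragile after 24 hours under a patch. The small dermal holes are probably ice crystal damage from slow freezing on dry ice.

Next time, ease the patch off slowly and check it and the unwiped skin under a microscope, matching any missing tips to material in the pores. Then rinse away tablet residue briefly with saline, blot, and mark the site and row direction with tissue ink. Trim off the fat and cut strips 3 to 4 mm wide, parallel to the needle rows.

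For H&E, please fix the strips flat in 10% neutral buffered formalin for about 24 hours, then transfer them to 15% and 30% sucrose at 4 °C until they sink. Embed on edge in OCT, freeze in isopentane chilled with dry ice or liquid nitrogen, and bring them to us on dry ice. Request serial 10 µm sections on adhesive slides, since only a section through the centre of a track shows its full depth. Keep some fixed strips for paraffin as a fallback, as this usually gives better morphology, though with more shrinkage. If you also need to locate the drug, snap freeze a separate strip unfixed, because these solutions can wash it out.

Please include untreated skin, skin with a patch inserted and immediately removed, and a piece of swollen patch alone. These will help separate freezing damage from the effects of wear, and show whether the polymer stains like your pale material.

Check your formulation too, since tablets rich in hydroxypropyl-β-cyclodextrin can make Gantrez/PEG needles shed their tips in skin, possibly by weakening the gel. If that is your pairing, first run it for 24 hours alongside a control with glucose replacing the cyclodextrin. Tip loss only with cyclodextrin belongs in your thesis and calls for another hydrogel, such as PVA/PVP crosslinked with citric acid.

Before using your last set, send one pilot piece along with any remaining blocks, which may improve when recut with a fresh blade. In the thesis, report your measurements as residual track depth, since skin recoils once the needles are removed.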